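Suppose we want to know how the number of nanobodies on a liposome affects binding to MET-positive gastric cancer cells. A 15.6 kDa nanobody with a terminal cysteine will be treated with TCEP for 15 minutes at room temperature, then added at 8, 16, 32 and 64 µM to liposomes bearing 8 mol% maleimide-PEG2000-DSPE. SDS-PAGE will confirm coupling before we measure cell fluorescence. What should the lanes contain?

Start by counting thiols. One free cysteine captures one PEG-lipid of about 2.9 kDa, so the product should run at 15.6 + 2.9 = 18.5 kDa. But the protein also holds two cysteines in an internal disulfide. If TCEP opens it, there are three sites.

That probably explains why the planned conditions can yield a band near 25 kDa, below the 30 kDa dimer. Arithmetic cannot prove it, because PEG can distort migration, and the band is known only qualitatively, for a single nanobody.

It follows that reduction should be limited. A 200-fold molar excess of TCEP for 5 minutes at room temperature, followed by desalting, does lessen the band, as does 15 minutes on ice. Next limit the reactive lipid to 4 mol%, adding 4 mol% methoxy-PEG-DSPE. Less maleimide sacrifices yield, and even this level couples less efficiently at top loadings, so measure the density you actually obtain.

Finally, couple gently and harshly reduced protein to one liposome batch and run both beside free nanobody. If the heavy share tracks harshness, build the whole series with the gentlest reduction that couples well.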